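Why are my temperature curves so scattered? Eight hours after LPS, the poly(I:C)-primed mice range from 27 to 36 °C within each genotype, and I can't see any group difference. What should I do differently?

My best bet is uneven dosing, especially partly missed intraperitoneal injections. With two injections per mouse, a miss on either can leave an animal near 36 °C while its cagemates crash. Have one person dose by weight at 10 ml/kg with a fresh needle each time, using one well-vortexed LPS preparation and one batch of poly(I:C), annealed as the supplier directs.

Next come housing and measurement. Shocked mice drift toward ambient temperature, so standardize bedding, mice per cage and rack position, and mix genotypes within cages. Insert a lubricated rectal probe to a fixed depth, about 2 cm in adults, or use implanted transponders. Also match age and sex, and fix the start time and priming interval.

First, replot your data by cage, sex, day and injector. Isolated mice that never cool suggest missed doses, while clustering by cage suggests housing. Next time, measure plasma IL-6 about two hours after LPS to check for poor delivery, setting any exclusion rule beforehand.

Eight hours may also be when survivors and nonsurvivors diverge. Record baseline and two-hourly temperatures, then compare trajectories and time to humane endpoint. Mice at 27 °C are already below many protocols' cutoffs, so check more often once they start cooling.

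If scatter persists, pilot two or three LPS doses in wild types, with Casp11 knockouts as a protected control, and size the study from that variance.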